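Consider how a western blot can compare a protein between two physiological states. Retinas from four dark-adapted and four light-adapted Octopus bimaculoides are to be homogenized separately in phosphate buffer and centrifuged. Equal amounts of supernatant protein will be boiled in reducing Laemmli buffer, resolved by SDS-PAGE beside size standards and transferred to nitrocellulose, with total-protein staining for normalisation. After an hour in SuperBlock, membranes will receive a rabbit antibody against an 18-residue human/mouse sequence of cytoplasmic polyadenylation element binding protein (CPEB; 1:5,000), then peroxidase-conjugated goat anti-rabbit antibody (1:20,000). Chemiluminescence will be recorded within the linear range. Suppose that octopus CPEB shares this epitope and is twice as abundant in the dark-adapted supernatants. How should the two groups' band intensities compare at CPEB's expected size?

Boiling in SDS and reducing agent unfolds proteins, so they separate mainly by size and expose short linear epitopes once transferred to nitrocellulose. An antibody raised against an 18-residue mammalian sequence can therefore recognise octopus CPEB if that sequence is shared, as it is here. The peroxidase-conjugated secondary antibody binds the rabbit antibody and generates light. Within the linear range, the background-subtracted signal is proportional to the amount of CPEB in the lane, and total-protein staining corrects for small differences in loading and transfer.

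One might wonder whether the secondary antibody could bind an octopus protein directly and give a misleading band. Its usual unwanted targets in tissue extracts are endogenous immunoglobulins, and octopuses do not make these. Some other protein would have to bind a goat anti-rabbit antibody diluted 1:20,000 on a blocked membrane, migrate at the same position as CPEB, and give a signal comparable to the specific one. That combination is unlikely, and nothing here points to it, so it does not alter the prediction.

The dark-adapted samples should therefore give a band at CPEB's expected size that is about twice as intense as the band from the light-adapted samples. The epitope is the same in both groups, so even if the antibody binds octopus CPEB somewhat less strongly than the mammalian protein, both signals scale together and their ratio is preserved.

To make the comparison, subtract local background from each band, divide by that lane's total-protein signal, and average the four animals in each group. Individual values will scatter with biological and transfer variation, but if the light-adapted mean is set to 1, the dark-adapted mean should be close to 2, reflecting twice as much CPEB per unit of soluble retinal protein.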